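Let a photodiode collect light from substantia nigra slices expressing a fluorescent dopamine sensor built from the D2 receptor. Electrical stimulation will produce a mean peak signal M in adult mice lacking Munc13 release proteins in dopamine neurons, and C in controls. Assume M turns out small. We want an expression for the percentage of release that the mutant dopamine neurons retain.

Split each signal into a part that resists α2 adrenergic receptor activation, R, and a part suppressed by it, S. Then

M/C = (Rm + Sm)/(Rc + Sc).

When Sm and Sc are similar and Rm is much smaller than Rc, this exceeds Rm/Rc. For evoked D2 currents in nigral slices from these mice, the suppressed amounts are indeed similar, making up about half the mutant response and a sixth of the control response.

If S comes from norepinephrine axons, which is likely but unproven, M/C overstates dopamine neuron release. D2-based sensors do detect norepinephrine, but those fractions aren't established for fluorescence, so S must be measured.

In each genotype, average three baseline peaks. Apply the α2 agonist UK14,304 at 1 µM for eight minutes and average three more to obtain R. Subtraction gives S. Confirm recovery after eight minutes in the antagonist idazoxan at 1 µM, and run a vehicle control if it fails.

With no drop, keep 100 × M/C. With a reversible drop, report baseline and resistant signals, and try 100 × Rm/Rc beside the ordinary percentage.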